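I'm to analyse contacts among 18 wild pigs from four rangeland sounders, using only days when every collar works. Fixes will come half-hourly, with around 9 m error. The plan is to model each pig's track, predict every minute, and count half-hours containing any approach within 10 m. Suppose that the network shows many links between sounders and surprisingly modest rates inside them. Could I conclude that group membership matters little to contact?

Most people would ask whether collar failures had depressed some pairs' rates, but using only complete days deals with that.

What bothers me is that the comparison passes through a processing step that may treat its two sides differently. Adjusting records independently nudges some pairs into range and others out. Those that begin mostly outside have few contacts to lose and many chances to gain, while those that begin mostly inside are exposed to loss. A real contrast can shrink as a result.

Here the first sort are pigs from different sounders, whose brief meetings interpolation uncovers. The second are group-mates, whose rates can fall, probably because each fitted track strays a few metres from its fixes with nothing tying it to its companions. With error so near 10 m, that would be enough. Nor are thirty predictions thirty fresh chances, since each closely resembles the last. I could end up describing a well-mixed population that the fitting had helped to create.

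I'll therefore withhold that conclusion until I have checked every pair's interpolated daily rate against its raw one. I need the numbers of pairs gained, lost, raised and lowered, within and between sounders, and the total contact per pig, because a network can gain links while losing weight. I'll repeat this at 5 and 15 m. If strong grouping appears in the fixes and fades as observed contacts disappear, I can't claim that membership matters little. Neither version is ground truth, so I'll present both.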